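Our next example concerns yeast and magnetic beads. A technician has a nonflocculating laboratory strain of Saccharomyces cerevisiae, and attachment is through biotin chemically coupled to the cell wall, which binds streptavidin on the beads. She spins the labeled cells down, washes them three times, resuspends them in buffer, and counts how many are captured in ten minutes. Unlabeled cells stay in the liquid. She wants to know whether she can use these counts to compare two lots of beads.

A binding count can carry a memory of handling when the adhesin is activated by force. Als proteins behave this way, and merely pelleting and resuspending Als5p-displaying cells can lift binding by upwards of half. If you wanted their adhesion as it was in culture, you would grow them in buffered medium, assay them directly, and test any buffer exchange against cells that had never been spun.

But look at what holds her cells to the beads. It is biotin binding streptavidin, and a trip through the centrifuge does not switch biotin into a stickier state. Her unlabeled control also tells us that the yeast's own adhesins contribute little.

So she should carry on washing. Indeed, she needs to, because leftover free biotin would occupy the streptavidin and lower capture. She should divide one washed suspension between the two lots, match the bead numbers, mixing and time, and run replicates. Then she divides captured cells by input cells, subtracts the unlabeled background, and compares the lots in the ordinary way.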